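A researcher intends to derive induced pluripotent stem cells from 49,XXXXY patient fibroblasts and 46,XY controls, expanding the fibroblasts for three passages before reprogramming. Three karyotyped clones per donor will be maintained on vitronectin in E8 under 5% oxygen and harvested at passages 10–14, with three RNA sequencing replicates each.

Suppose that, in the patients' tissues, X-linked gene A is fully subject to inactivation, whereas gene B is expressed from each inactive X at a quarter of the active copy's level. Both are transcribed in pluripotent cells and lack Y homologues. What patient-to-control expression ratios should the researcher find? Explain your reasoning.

Patient cells have one active and three inactive X chromosomes, whereas controls have a single active X. The tissue pattern will carry over provided those three stay inactive in the stem cells.

Could reprogramming or culture reactivate them? Human cells grown in E8 are in the primed state and generally retain the fibroblast's inactive X chromosomes. Silencing can erode, but mainly with prolonged culture, so substantial reactivation across three clones is unlikely at passages 10–14.

Gene A is therefore expressed from one copy in both groups, while gene B gains 3 × 0.25 copies' worth in patients. The expected patient-to-control ratios are about 1.0 for A and 1.75 for B.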